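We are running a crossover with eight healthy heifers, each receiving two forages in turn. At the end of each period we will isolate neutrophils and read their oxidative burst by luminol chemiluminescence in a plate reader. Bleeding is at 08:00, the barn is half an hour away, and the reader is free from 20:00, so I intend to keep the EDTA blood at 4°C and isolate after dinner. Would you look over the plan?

Rebook the reader, start isolation by 11:00, and assay straight afterwards. By evening, roughly a third of the neutrophils could be apoptotic despite refrigeration, and citrate dextrose would do no better. A plate reader sums light from the whole well, so dying cells simply look like a weak response. Using each heifer as her own control cannot restore them.

Fit bleeding, packing, driving, handover and a margin inside three hours, with matching delays in both periods. That limit is provisional, so verify it with paired immediate and delayed tubes, counting annexin V and propidium iodide double-negative neutrophils.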